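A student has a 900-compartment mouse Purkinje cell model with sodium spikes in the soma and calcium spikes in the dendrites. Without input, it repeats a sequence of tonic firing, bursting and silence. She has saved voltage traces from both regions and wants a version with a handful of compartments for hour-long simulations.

Firing modes depend on the distance between somatic and dendritic spike generators.

**What does merging branches risk?** It shortens the tree, even with area corrected. Purkinje models can lose tonic firing, whereas neocortical pyramidal models can lose bursting.

**What should she add?** She should insert one long, thin cylinder with active dendritic channels between the soma and merged dendrites. Extra dendritic load does not restore distance.

**How long should it be?** She can start at 400 µm, with 3 µm diameter, then tune at her axial resistivity until all three phases match. Lost bursting calls for trying both longer and shorter cylinders.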